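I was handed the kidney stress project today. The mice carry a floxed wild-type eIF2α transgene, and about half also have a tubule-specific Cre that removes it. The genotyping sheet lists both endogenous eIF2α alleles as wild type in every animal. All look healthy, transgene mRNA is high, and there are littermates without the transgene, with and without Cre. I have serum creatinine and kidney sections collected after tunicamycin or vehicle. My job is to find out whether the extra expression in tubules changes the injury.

Can I take the Cre-negative carriers at face value? I would hesitate if the transgene were covering for two mutant alleles, because a little normal protein can sustain health and still fail under stress. These mice have two normal endogenous copies, so nothing depends on a rescue and no mutant protein competes.

I will make the ordinary comparison of carriers with and without Cre, using the noncarriers as the baseline and as a check on Cre itself. I will confirm expression and deletion, score sections blind, and test whether genotype changes the response to treatment.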